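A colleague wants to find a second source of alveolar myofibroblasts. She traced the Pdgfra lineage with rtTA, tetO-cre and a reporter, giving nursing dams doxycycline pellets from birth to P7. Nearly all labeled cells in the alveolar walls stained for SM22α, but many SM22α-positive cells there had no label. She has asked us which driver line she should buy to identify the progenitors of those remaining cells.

An unlabeled myofibroblast can arise either from another lineage or from a Pdgfra-expressing cell that never recombined. The latter is plausible here, since milk probably delivers too little doxycycline. Before buying mice, she should repeat the trace, injecting each pup intraperitoneally with 100 mg/kg doxycycline at P0 and keeping the dam on 625 mg/kg chow until P7. The size of the benefit is uncertain, so she should compare reporter coverage of PDGFRα-positive cells under both regimens. A second source is worth pursuing if many myofibroblasts remain unlabeled despite high coverage.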